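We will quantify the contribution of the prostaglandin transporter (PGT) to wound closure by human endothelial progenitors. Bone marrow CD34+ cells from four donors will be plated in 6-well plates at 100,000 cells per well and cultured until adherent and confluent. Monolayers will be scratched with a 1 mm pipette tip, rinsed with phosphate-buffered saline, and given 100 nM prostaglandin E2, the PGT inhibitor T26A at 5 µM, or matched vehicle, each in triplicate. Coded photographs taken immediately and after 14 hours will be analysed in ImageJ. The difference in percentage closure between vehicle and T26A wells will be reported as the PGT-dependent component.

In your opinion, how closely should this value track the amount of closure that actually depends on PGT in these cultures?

Your subtraction needs T26A to block most PGT activity, to do little else, and to act while the wound is still open.

Its inhibition constant is roughly 0.4 µM, so 5 µM should give about 90% inhibition at low prostaglandin concentrations. A 2 mL well holds 10 nmol, which a monolayer is unlikely to exhaust overnight. Heavy serum binding would weaken the block and make your estimate somewhat conservative.

An effect on another target would be counted as PGT dependence. However, roughly ten times the inhibition constant is a reasonable working dose, and another target would need both comparable sensitivity and a substantial role in migration. Nothing here points to one. PGT knockdown would confirm the attribution, but I would not expect it to overturn the result.

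The wound could also close before you photograph it. Two edges advancing at roughly 10 to 25 µm per hour cover 0.3 to 0.7 mm in 14 hours, so a gap near 1 mm should stay open. Your PGE2 wells will show whether there is room for faster closure.

I would therefore expect the value to track PGT's net contribution reasonably closely, perhaps slightly underestimating its magnitude. Keep the sign when you report it. PGT takes up prostaglandins for degradation, so blocking it should leave more PGE2 outside the cells and speed closure. Vehicle minus T26A will then be negative, meaning that PGT restrains closure by about that many percentage points.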